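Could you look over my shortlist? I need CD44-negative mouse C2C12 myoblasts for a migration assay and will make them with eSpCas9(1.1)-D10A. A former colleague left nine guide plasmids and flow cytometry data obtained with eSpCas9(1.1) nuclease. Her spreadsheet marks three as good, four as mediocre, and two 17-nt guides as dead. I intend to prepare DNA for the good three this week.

Prepare all nine. Those labels describe nuclease activity, and mediocre or apparently dead guides, truncated ones included, can become useful beside a partner with D10A. The nickase's independence from RuvC may explain this, as may help from the partner.

1. Write down all opposite-strand, PAM-out pairs no more than roughly 100 bp apart. Where possible, give each doubtful guide several partners, including a strong one.
2. Deliver them with your nickase in three independent experiments at a fixed DNA total, alongside non-targeting and one-guide controls.
3. Count transfected cells near day 3 and CD44-negative cells near day 10. Subtract background from the negative fraction and divide by the transfected fraction.
4. Retire a guide only if all its pairs fall behind by clearly more than replicate variation.
5. Retest the best pairs, sequence across both nick sites, and resolve ties by predicted off-targets.

Rescue has been seen at only a few targets, so this screen is your check in myoblasts. Should all pairs disappoint, try ordinary D10A or Sniper-D10A, which is less specific but more tolerant of short spacers.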